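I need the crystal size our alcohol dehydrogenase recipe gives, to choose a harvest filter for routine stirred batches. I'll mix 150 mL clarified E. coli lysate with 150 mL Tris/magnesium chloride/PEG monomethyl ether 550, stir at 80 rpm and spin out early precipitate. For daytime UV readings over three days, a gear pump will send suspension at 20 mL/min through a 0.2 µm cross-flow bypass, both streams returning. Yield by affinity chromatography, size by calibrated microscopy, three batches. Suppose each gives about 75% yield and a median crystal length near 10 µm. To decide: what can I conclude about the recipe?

Let's follow a crystal around the loop. We have 300 mL circulating at 20 mL/min, so one batch volume passes through the gear pump every 15 minutes. Assuming eight-hour days, that is roughly 100 passes over three days.

Protein crystals are soft and fragile, and meshing gears can crush and chip them. The fragments return to the vessel, where they seed more crystals and divide the available protein among smaller particles. Even a few percent breakage per pass would affect most crystals, and this treatment is much harsher than stirring at 80 rpm. Yield can still look good because it depends mainly on solubility, and three batches would simply reproduce the same damage.

We can conclude that the recipe gives about 75% yield and 10 µm crystals with this bypass running. Routine stirred batches will probably give larger crystals with fewer fines, though we cannot calculate by how much. Their yield may be similar, but could develop more slowly without the extra seeding. Before choosing a filter, we should run batches without the loop, taking small samples for UV readings, then measure crystal widths and fines as well as lengths and test filtration on that slurry.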